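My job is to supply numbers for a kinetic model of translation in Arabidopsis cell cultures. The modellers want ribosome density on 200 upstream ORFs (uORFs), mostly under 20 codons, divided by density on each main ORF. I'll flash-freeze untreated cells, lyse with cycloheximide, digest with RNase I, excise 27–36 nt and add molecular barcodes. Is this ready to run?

The familiar objection is that cycloheximide pretreatment piles ribosomes up at starts, but these cells will be frozen before they meet the drug.

What bothers me is treating a selected subset as the whole population. That works for comparisons only while the subset makes up a constant fraction everywhere.

My subset is ribosomes with filled A-sites. Vacant ones leave footprints of roughly 21–25 nt, cycloheximide notwithstanding, and I'd be throwing those away. They can be disproportionately common early in an ORF, and possibly at stops and in leaders, though that rests on one lab. A 20-codon uORF has no long interior to dilute the loss. I'd probably hand over ratios that are too small, and the model would put too few ribosomes on uORFs.

The effect could be minor, and labs disagree, so there's no correction factor to borrow. I'll widen the slice to 20–38 nt before starting. After checking the short reads for periodicity, I'll find the long-footprint fraction in each region. Dividing the main ORF's fraction by the uORF's will tell me by what factor a long-only ratio falls short. The modellers will get combined densities, with the two classes listed alongside.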